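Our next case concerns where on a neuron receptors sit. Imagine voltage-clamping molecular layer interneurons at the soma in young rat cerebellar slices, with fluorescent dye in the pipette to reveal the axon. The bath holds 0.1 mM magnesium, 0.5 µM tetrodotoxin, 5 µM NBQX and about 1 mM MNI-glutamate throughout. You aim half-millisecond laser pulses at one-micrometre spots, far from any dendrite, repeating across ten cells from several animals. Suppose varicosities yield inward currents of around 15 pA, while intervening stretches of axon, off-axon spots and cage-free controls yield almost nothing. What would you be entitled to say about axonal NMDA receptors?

We first ask whether glutamate could have drifted to dendritic receptors, since the somatic pipette collects current from the whole cell. If it had, spots just off the axon or between varicosities should have worked about equally well. They gave almost nothing, so the response is local. The cage-free controls exclude an effect of light alone, and tetrodotoxin prevents spike-driven input from other cells.

Next we consider the receptor. NBQX blocks AMPA receptors, while low magnesium lets NMDA receptors conduct at negative potentials, making them much the likeliest source. Block by AP5 would confirm that identification. At roughly 3 pA per open channel, 15 pA represents only a handful of channels open together, although attenuation along the axon makes this a lower estimate.

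We are therefore entitled to say that these young interneurons carry functional glutamate receptors on their axons, very probably NMDA receptors, and that the responses are concentrated at varicosities, the presumed sites of transmitter release.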